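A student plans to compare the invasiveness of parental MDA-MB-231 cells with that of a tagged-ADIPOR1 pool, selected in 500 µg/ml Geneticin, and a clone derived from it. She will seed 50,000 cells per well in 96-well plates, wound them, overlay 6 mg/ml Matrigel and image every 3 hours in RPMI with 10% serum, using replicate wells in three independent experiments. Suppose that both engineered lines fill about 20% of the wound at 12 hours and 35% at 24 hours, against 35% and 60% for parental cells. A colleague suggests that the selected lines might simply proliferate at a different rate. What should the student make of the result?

Could slower division produce this gap? MDA-MB-231 cells double roughly every 25–35 hours, so numbers would rise by only about a third in 12 hours, and probably less in a confluent monolayer. Even complete arrest of the engineered lines would struggle to explain parental cells filling 1.75 times as much wound by then, and lines that grew through selection are clearly still dividing. A growth effect should also compound with time, yet the ratio is essentially unchanged at 24 hours, at about 1.7.

Proliferation is therefore a minor contributor at most. She should conclude that both engineered lines invade Matrigel more slowly than parental cells, filling about 40% less of the wound.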